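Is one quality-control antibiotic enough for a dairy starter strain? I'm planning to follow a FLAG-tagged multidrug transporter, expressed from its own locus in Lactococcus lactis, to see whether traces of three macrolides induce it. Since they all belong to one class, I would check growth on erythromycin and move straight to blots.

Test all three. Drugs of one class can diverge: C-terminal His6 on Bacillus subtilis VmlR costs nothing against tiamulin but roughly eightfold against retapamulin. For each macrolide, get replicated side-by-side MICs for parent, FLAG strain and knockout. Parent/FLAG tells you the loss, and FLAG/knockout tells you what remains.

Partial protection doesn't guarantee ordinary regulation, so follow any intermediate result by comparing transcript induction with the parent's below the MIC. If your tag does weaken the transporter, but protection is clear and the transcripts agree, try keeping the strain, and make it your reference for both dosing and mutants.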